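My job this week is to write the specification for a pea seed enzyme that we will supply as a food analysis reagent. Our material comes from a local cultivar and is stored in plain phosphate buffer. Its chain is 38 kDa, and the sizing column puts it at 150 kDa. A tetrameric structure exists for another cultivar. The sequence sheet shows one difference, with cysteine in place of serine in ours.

That extra cysteine, in a buffer without reductant, could link subunits and build an assembly the other cultivar never forms. My 150 kDa cannot exclude this, because columns sort by hydrodynamic size and a hexamer can elute like a tetramer. I will look for linked dimers on gels with and without reductant. Then I will weigh the species by native mass spectrometry and light scattering, with and without DTT, at several concentrations. The specification will say "tetramer" only if those masses support it under our storage conditions.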